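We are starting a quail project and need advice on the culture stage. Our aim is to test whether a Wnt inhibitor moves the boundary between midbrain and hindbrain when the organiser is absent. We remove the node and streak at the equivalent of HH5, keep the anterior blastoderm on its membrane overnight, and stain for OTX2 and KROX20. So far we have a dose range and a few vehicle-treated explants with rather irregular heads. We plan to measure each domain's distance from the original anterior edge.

Get the vehicle explants to heal in the right orientation before comparing doses. In chick, an open midline slot with loose confinement lets the two neural halves collide and push backwards into the gap. OTX2 often ends up behind KROX20. If quail behaves similarly, your distances would mix tissue displacement with any drug effect.

1. After excision, clear fluid and yolk from the explant and nearby membrane.
2. Bring the cut sides together with an eyelash knife until they meet along the midline.
3. Ring the whole explant with small membrane burns, close to its edge, using a soldering iron at about 250°C. This restrains the extraembryonic spreading.
4. Recheck the seam, photograph the orientation and culture for about 24 hours.

Apply closure and confinement together in every group. The rescue rests on chick examples, with no established burn distance, so film a quail pilot and choose a spacing that holds the seam without scorching tissue. Confirm that similarly confined intact embryos pattern normally.

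Then run the doses at matched stages, record healing in each group, and analyse CHORDIN-positive explants separately.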